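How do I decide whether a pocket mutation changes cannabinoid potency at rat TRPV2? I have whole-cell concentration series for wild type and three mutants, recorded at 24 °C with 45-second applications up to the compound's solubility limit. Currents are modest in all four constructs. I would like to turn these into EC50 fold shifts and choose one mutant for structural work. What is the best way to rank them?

The natural first move is to fit the existing curves and divide each mutant's EC50 by the wild-type value. However, weak agonists can activate this channel so slowly that a 45-second reading falls far short of steady state. A mutant that merely responds faster could then appear more sensitive.

Collect new curves before ranking anything. In calcium-free, agonist-free solution, take each cell once to about 60 °C at 5 °C/s while holding at −70 mV. Then maintain 42 °C through the baseline and all ascending doses, allowing each response to finish rising. Do not return to 24 °C, where even sensitized channels may need more than several minutes. Change coverslips after every cell.

Check each construct's heat threshold and standing current at 42 °C, because mutations can alter both. Wild type should activate sharply around 55 °C. A mutant already substantially open at 42 °C is not directly comparable.

Fit baseline-subtracted currents to the Hill equation, comparing constructs at the same voltage. Calculate ratios only for curves that approach saturation, and describe them as shifts in apparent potency under these conditions.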